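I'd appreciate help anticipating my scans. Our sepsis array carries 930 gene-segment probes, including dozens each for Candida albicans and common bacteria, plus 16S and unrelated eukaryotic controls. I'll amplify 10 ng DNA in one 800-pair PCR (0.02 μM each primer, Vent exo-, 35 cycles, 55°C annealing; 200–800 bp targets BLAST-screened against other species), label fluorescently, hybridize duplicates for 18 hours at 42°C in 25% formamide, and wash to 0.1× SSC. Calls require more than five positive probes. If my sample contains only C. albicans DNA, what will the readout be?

Ten nanograms of C. albicans DNA represents roughly 600,000 haploid genome copies, so template is plentiful. Only the Candida primers, and any directed at conserved sequences, should find well-matched sites.

The main concern is that 1,600 primers will also generate dimers and misprimed products, which become labelled. To cause misidentification, however, these must bind at least six probes belonging to one wrong species. Misprimed products still contain Candida sequence internally, and share only primer-length stretches with bacterial probes. Such short duplexes may form in 25% formamide at 42°C, but are much less stable in 0.1× SSC than matches of 200–800 bp. An occasional stray spot is plausible, whereas six for one organism is unlikely.

Low primer concentration could instead limit sensitivity. At 0.02 μM, each pair can yield at most about 1 pmol in a 50 μl reaction, roughly 300 ng of a 500 bp product. A small fraction of that is detectable. Amplification will be uneven, but most of the dozens of Candida targets would have to fail for the call to be lost.

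The expected readout is therefore a C. albicans call alone, with many, probably most, of its probes positive at varying intensities in both duplicates. Bacterial probe sets should remain below the calling threshold, and the 16S and unrelated eukaryotic controls should be at or near background. An isolated weak signal from a conserved gene or trace bacterial DNA in reagents would not change the identification.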